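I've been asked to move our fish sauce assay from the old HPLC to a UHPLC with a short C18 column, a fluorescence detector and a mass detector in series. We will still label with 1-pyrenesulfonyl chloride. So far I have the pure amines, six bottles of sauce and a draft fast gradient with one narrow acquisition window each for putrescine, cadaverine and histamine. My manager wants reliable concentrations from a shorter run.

These signals come from products made in the labelling vial, so changing instruments leaves the underlying chemistry intact. Each linear diamine gives one peak. Histamine can give three widely spaced ones, all with the doubly labelled mass and all showing the excimer emission of interacting pyrenes. They are probably isomers, although imidazole tautomerism readily accounts for only two. One narrow window could discard two of them, and my result would drift with the remaining peak's share.

I'll therefore leave acquisition open throughout. Little has been published on this, and I must establish the count and positions on the new column.

First, I'll prepare derivatives near pH 9.6, keeping under 10, with reagent in a few hundredfold excess. After 15 minutes at 60 °C, I'll add proline to quench. Fluorescence will be excited at 350 nm and collected around 486 nm.

Second comes the work that matters most, a dilution series of each individual amine plus a reagent blank. A peak counts if it tracks concentration and has excimer emission. The m/z 640 trace will locate protonated histamine bearing two labels, while a product 264 lower indicates incomplete labelling.

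Third, I'll shorten the gradient only as far as cadaverine and the histamine peak expected just after it retain a resolution of 1.5 or more. The mass detector can tell them apart, but fluorescence would credit a merged peak to cadaverine.

Fourth, I'll group every verified histamine peak so the software adds their fluorescence areas for calibrants and sauces equally.

Fifth, I'll test whether spiked sauce gives the same slope as clean standards. If not, external calibration could be severalfold off, even with 1,7-diaminoheptane as internal standard. I'll then make standard additions ahead of extraction and take intercept over slope as the concentration.

Last, independent spikes will show whether histamine recovery still falls short before I release the assay.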